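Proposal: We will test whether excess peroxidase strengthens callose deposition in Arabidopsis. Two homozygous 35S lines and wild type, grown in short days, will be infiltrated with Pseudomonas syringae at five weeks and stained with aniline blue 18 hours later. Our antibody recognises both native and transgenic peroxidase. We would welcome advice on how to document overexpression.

Review: The excess must exist in tissue that is responding to a treatment. Treatments can shift both an engineered level and its comparator, so a difference at rest may not persist. Here, healthy leaves could overstate or understate the excess, and unchanged callose might wrongly dismiss the enzyme.

Within about a day of Pseudomonas infiltration, 35S output may fall, hold steady or rise. Labs disagree for unknown reasons, so check this construct. Infection can also induce the native gene enough to erase a transcript advantage.

Split the 18-hour leaves between staining and expression assays, including untreated and time-matched mock leaves for all three genotypes. Measure transcript and protein against references shown to be stable during infection. Divide each line's infected level by its mock level to obtain retention, and by the infected wild-type level to obtain the overexpression you can claim.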